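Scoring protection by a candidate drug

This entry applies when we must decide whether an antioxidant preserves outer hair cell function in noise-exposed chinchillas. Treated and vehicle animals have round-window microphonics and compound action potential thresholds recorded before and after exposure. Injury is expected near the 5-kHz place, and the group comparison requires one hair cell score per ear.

Base the score on the part of a 2.4-kHz probe response that a 5-kHz suppressor removes.

1. Keep this wide spacing. The suppressor selects the place, and the lower probe drives its cells nearly in phase. Expect a residual roughly 8 dB below the microphonic. Closely spaced tones select cancelling currents, nearer 18 dB down, so both groups could sink into noise and look alike.
2. Use separate speakers, with the probe at 30 and the suppressor at 55 dB SPL. Louder suppressors may conceal gain loss and mimic protection.
3. Compute probe-alone minus two-tone complex amplitudes at 2.4 kHz, since phase also changes.
4. Start at 13 times the single-tone averages per condition to offset the smaller signal and added noise.
5. Require baselines at least 6 dB above noise, and preferably far more, because substantial injury can remove about 15 dB.
6. Compare the decibel drops between groups, treating drops that reach noise as lower bounds.
7. Sweep neighboring places at the same ratio and compare with threshold shifts, because validation is sparse.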